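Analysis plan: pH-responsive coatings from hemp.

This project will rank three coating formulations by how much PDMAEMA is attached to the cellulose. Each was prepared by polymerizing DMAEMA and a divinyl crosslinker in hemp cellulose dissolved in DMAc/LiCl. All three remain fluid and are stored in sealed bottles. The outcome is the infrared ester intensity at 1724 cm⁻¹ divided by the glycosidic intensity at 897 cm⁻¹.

Before any contact with water, 10 mL of each formulation will be made up to 50 mL with DMAc/LiCl, spun (1,450 × g, 10 minutes) and filtered (10–16 µm). This removes PDMAEMA microgel, whose insoluble particles measure about 30 µm and would otherwise become embedded in the cellulose, potentially supplying most of the ester signal.

Rankings will use only the filtrates, after precipitation in water, washing and vacuum drying. Because the bias is not established for these formulations, unseparated aliquots will be measured to show its size.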